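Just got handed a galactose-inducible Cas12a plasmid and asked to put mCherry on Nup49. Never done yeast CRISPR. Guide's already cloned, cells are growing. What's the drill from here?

Make the repair donor first, because you'll transform it together with the plasmid. Amplify mCherry with a short flexible linker, using primers that add 45 to 60 bp of homology on each side of the NUP49 stop codon. Keep the fusion in frame, drop the native stop and end mCherry with one. Check that the guide cuts near that point and that tagging disrupts its target or TTTV PAM. Otherwise, add silent changes to prevent recutting.

Harvest about 5 ml of cells per transformation at an OD600 of 0.6 to 0.8. Use lithium acetate, PEG and boiled carrier DNA with 300 to 500 ng of plasmid and 1 to 2 µg of donor, and heat shock for 40 minutes at 42 °C. Include a no-donor control, which should give far fewer colonies.

Plate on selective medium with 2% galactose and no glucose, allowing a few hours of recovery first for a drug marker. Growth takes three to five days at 30 °C. If your strain grows poorly on galactose, add 2% raffinose.

Before picking, check the plasmid map. If Cas12a and the guide each have a GAL1 promoter, wait four to five days and take small, well-separated colonies. The two copies can recombine, which tends to give large, unedited colonies, even on the no-donor plate. With only one GAL1 promoter, there's no reason to favor small ones.

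Restreak eight to twelve colonies, PCR from outside the homology arms for a gain of about 700 bp, and sequence the positives. You should see a punctate red nuclear rim. Grow in YPD to lose the plasmid, confirm loss of its marker, and freeze two clones. If nothing edits, a standard mCherry cassette with a selectable marker works without CRISPR.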